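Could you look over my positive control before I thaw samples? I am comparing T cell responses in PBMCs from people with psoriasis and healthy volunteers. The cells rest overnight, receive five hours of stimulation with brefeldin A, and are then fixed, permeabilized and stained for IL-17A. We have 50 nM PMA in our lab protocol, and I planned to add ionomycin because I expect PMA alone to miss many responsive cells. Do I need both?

Yes, keep both. Your expectation would be misleading if you were measuring IκBα loss or p65 phosphorylation at 30 minutes. In that assay, PMA alone activates essentially every T cell, because protein kinase C can drive IκB kinase without an ionophore. You are measuring IL-17A accumulated over five hours, however. Strong production of this cytokine also depends on calcium signaling through calcineurin and NFAT, which ionomycin supplies.

Go ahead with the standard procedure.

1. Divide each rested sample into a vehicle well and a well containing PMA plus about 1 µM ionomycin.
2. Incubate both with brefeldin A for five hours at 37°C.
3. Apply a viability dye, then complete your surface and intracellular staining. PMA lowers surface CD4, so consider approximating helper cells as CD3-positive and CD8-negative.
4. Set the IL-17A gate against each donor's vehicle well.

Expect only a small minority of T cells to stain, since most are not differentiated to make IL-17A. Leaving out ionomycin would risk undercounting those that are.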